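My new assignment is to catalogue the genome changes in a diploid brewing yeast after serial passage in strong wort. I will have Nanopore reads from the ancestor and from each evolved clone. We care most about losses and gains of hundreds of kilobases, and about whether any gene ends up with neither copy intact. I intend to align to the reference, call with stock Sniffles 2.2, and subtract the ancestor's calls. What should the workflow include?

Subtraction only works on events that reach the call file. In human Nanopore data, default Sniffles can call one large PRKN deletion while its coverage filter drops a bigger one on the other allele. If yeast behaves similarly, I could score a gene as retaining a good copy when it has none. Large gains at human SNCA also go uncalled despite showing in depth. My own view is that the caller is at fault there, though I could believe that repeats too long to span are responsible.

1. I will start with a strain carrying a known large variant, since neither the failure nor the fix necessarily transfers to yeast.
2. I will call every alignment, including the ancestor's, twice: with defaults, then with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This second run is what brings back the human deletion.
3. I cannot say how much noise it will add, so each new call must have a matching depth change and reads across its junction.
4. I will plot depth along each chromosome relative to the diploid baseline. About 0.5 indicates a heterozygous deletion, 1.5 a duplication and 2 a triplication. Comparing clones with the ancestor will show which shifts are new.
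5. I will lay both call sets over the plots and inspect the regions of interest in IGV. Boundaries have to agree, because a call overlapping a gain can be far too large. Browsing helps once I have coordinates, but I would not count on it to discover everything.
6. I will send unmatched segmental shifts for optical genome mapping. It finds the human gains that relaxed settings and NGMLR realignment both fail to recover, and it can place two deletions on their alleles.

I will book the control first, and leave each clone's entry open until both runs are complete and every clear depth shift has an explanation.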